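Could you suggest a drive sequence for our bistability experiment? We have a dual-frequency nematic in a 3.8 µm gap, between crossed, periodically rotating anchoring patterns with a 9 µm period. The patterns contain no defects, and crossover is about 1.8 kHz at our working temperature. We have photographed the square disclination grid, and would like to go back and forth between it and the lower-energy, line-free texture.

Build the erase step around a downward frequency sweep. Going straight to low frequency raises the director, yet parts of the grid can recover afterward, and driving harder is no dependable remedy.

1. Apply 8 Vrms at 5 kHz and descend to 1 kHz at that amplitude, initially over about half a minute. Look for vigorous fluctuations near 1.8 kHz, since these break the lines.
2. Keep 1 kHz on until the cell is mostly vertically aligned with no lines, and then switch off.
3. Let it relax and view it without polarizers as well, because crossed polarizers can conceal lines. A few boundaries between shifted domains are acceptable. Periodic patches call for a slower descent or a little more voltage during it.
4. To rewrite the square grid, apply low frequency and jump immediately to well above crossover, at roughly 14 to 20 Vrms. High frequency applied directly to the line-free texture gives a diagonal network.

These settings rest on qualitative microscopy, so run the whole cycle repeatedly to learn how dependable it is in your cell.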